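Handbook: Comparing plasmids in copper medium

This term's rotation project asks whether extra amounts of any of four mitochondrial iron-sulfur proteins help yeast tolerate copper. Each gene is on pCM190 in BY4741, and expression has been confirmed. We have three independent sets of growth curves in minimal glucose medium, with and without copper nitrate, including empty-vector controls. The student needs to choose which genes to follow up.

1. Check the strain, because a robust, Hap1-proficient host can hide protection, and an antioxidant mutant can erase or reverse it. BY4741 already has a mild respiratory defect in Hap1 and retains its antioxidant genes, so analyze these curves as usual.
2. Convert each doubling time to a rate, ln(2)/doubling time, so that larger values mean better growth.
3. Subtract the matching empty-vector rate in each medium to separate copper protection from generally faster growth.
4. Follow up reproducible, copper-specific gains with a direct damage assay, since pathway neighbors can also protect.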